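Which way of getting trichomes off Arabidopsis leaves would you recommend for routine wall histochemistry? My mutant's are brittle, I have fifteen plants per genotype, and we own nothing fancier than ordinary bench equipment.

Gentle magnetic stirring in a chelator buffer is my choice. It loosens trichomes at the base and breaks fewer branches than vortexing with glass beads, which matters for a brittle mutant. Fifteen plants should be ample for microscopy, but try these starting conditions on spare wild type first.

1. Make three pools of five plants per genotype, taking expanded leaves of similar age and rinsing off any soil.
2. Put each pool in 50 to 100 ml of PBS with 50 mM EDTA or EGTA, at about pH 7.5.
3. Stir at room temperature, around 300 rpm or just enough to keep the leaves circulating. Check a leaf after 30 minutes and continue if most trichomes remain. Use the same time for both genotypes, since chelators extract some pectin.
4. Pour through a tea strainer, rinsing the leaves well, and catch the trichomes on 40 to 100 µm nylon mesh.
5. Wash three times in water, letting them settle, and transfer with cut-off tips. Rinsing plasticware with 0.01% Tween 20 reduces sticking.
6. Stain that day or store in 70% ethanol at 4 °C, keeping some fresh for cuticle stains. Support coverslips on tape to avoid crushing them.

For pectin, stain for 15 to 30 minutes in 0.02% ruthenium red, but allow about an hour in 0.05% toluidine blue. Stirred trichomes take up toluidine blue slowly, probably because their walls are undamaged, so after a short stain your mutant may look darker simply because it cracks. Try 5, 30, 60 and 120 minutes once, then use a time at which staining has levelled off in both genotypes. Suspect pectin loss only if ruthenium red and prolonged toluidine blue are both weak.

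If the mutant shatters even with slow stirring, fix and clear leaf pieces and stain the trichomes in place. Removing a few dozen with fine forceps gives you a useful chelator-free check on any pectin difference. Freezing and brushing, or bead vortexing, is better kept for bulk chemistry, where breakage matters less.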